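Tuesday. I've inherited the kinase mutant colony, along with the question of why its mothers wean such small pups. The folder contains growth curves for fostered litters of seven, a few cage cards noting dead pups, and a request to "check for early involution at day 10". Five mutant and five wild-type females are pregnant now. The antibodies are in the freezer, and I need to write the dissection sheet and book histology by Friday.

These growth curves come from pups feeding across five pairs of glands, so each point reflects their combined supply. A slide will come from just one gland. The pairs develop under different signals and needn't regress together. If I take only the customary #4, I could get normal markers from a mouse whose thoracic #3 is involuting, and wrongly drop the right explanation. So I'm booking full histology for both.

Starting at birth, I'll log deaths and teat use. On day 10, I'll look over and photograph all five pairs before cutting anything out.

Then I'll take and weigh #3 and #4 from everyone, plus anything odd and its counterpart in a control. Each gets its own label, with no pooling or swapping. I must keep the scrawny, unsuckled-looking ones.

Right glands go into fixative and left glands into liquid nitrogen, whatever the genotype. If the two sides look unalike, I'll halve each between treatments. Muscle comes off #3 and the lymph node comes out of #4 before freezing.

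Both positions get alveolar abundance, nuclei per area, pSTAT3, pSTAT5, cleaved caspase-3 and β-casein. I'm looking for lost alveoli with pSTAT3 and cell death up and pSTAT5 down. Bright casein won't tell me the pups were fed enough.

My n is five dams per genotype, compared within each position. To say the effect is regional, I need the within-dam gap between #3 and #4 to differ by genotype.

If #3 is shrunken, those dead pups matter. Did the gland fail first, or was it abandoned? The log should help. I'd also need virgin and late-pregnant #3 to see whether it ever grew properly. If both positions look normal, I'll pursue ejection, milk composition and mothering.

The evidence behind this is slim, so I won't presume #3 is the weak one until I've seen ours.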